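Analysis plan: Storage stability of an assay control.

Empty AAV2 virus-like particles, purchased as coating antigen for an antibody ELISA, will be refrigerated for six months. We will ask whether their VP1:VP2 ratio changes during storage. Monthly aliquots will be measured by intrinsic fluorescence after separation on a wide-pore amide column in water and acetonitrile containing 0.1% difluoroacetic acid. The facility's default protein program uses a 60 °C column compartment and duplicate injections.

The 60 °C default matters here, because AAV2's VP1 and VP2 crowd together on a heated HILIC column. Misassigned fluorescence can cut their apparent ratio roughly in half and put VP2 ahead, despite matching duplicates and three recognizable peaks. We will therefore measure every time point near 25 °C with a shallow gradient. As evidence for this setting is slim, we will first confirm it by comparing resolution at 25, 45 and 60 °C on starting material. Should overlap persist without independent confirmation, we will track the two proteins as one quantity.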